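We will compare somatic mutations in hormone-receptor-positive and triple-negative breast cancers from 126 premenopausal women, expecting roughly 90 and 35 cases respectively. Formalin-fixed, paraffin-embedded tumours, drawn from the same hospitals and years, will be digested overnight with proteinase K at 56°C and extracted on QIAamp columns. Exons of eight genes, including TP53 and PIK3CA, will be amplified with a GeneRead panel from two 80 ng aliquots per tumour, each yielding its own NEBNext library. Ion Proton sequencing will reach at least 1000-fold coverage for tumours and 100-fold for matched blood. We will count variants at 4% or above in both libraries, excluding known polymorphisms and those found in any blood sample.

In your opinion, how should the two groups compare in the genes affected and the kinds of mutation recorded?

The first concern is whether amplifiable template runs out, allowing formalin-induced C>T changes to pass as mutations. An 80 ng aliquot contains about 24,000 haploid genomes. If roughly 1–10% amplify, there are 240–2,400 templates, or about 60–600 if divided among four primer pools. With 200 templates, a 4% call needs eight altered molecules, whereas damage at roughly 0.1–1% per cytosine supplies up to about two. Poor blocks will produce chance calls, but these must recur at the same base in an independent aliquot. Few should survive outside severely degraded samples, which will show poor agreement between libraries.

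Ion Proton homopolymer errors can recur in both libraries. However, frequent errors should also appear among 126 blood samples and be excluded, leaving too few to overturn the large subtype differences.

The comparison should therefore reflect tumour biology. As rough estimates, TP53 should be mutated in 65–80% of triple-negative tumours (23–28 cases) against 20–30% of receptor-positive tumours (18–27). PIK3CA should show the reverse, about 10% (three or four cases) against 30–40% (27–36). Receptor-positive tumours should mainly carry activating missense changes, notably PIK3CA E542K, E545K and H1047R. Triple-negative tumours should carry TP53 DNA-binding-domain missense changes and a larger share of nonsense, frameshift and splice mutations. Genuine C>T transitions will be common in both, with too few mutations to resolve subtle differences in spectrum.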